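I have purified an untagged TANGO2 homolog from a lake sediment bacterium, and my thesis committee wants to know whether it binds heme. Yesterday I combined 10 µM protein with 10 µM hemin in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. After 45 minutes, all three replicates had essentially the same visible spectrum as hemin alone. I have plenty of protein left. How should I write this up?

For now, you can write only that no Soret peak appeared within 45 minutes without reductant. In this family, ferric hemin can take upwards of four hours to give a peak, and reducing conditions can both hasten and strengthen it. That expectation comes largely from a single homolog, but one day's work will test it for yours.

Repeat your mixture in two tubes, adding fresh dithiothreitol (DTT) to 5 mM in one. Give each its own hemin-only and protein-only controls, started simultaneously, because DTT can degrade heme in air. Leave everything in darkness at 20 °C for six hours. Collect 300–600 nm spectra at the start, after half an hour, and every hour.

After buffer correction, subtract both controls and watch for growth around 412 nm. If a peak develops, use its plateau time and the better condition for a 0–30 µM hemin titration, with a nonbinding protein for comparison. If both tubes stay flat, try sodium dithionite anaerobically before reporting no detectable binding under the conditions tested.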